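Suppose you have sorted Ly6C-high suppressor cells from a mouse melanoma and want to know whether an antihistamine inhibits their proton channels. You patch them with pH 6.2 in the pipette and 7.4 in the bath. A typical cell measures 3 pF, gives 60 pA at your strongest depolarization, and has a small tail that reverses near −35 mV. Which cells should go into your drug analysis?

You may want only those reversing near the predicted −70 mV. But leak reverses near zero and easily dominates a tail this small, so that rule throws away real proton currents.

Choose cells by how they respond to pH instead. From −80 mV, run two-second ramps from −60 to +150 mV every 10–15 seconds. This limits time at voltages these cells seem to tolerate poorly. Fit a line to each sweep's linear, subthreshold stretch between −60 and −30 mV, subtract it everywhere, and read near +145 mV.

Now lower bath pH to 6.4, 6.2 and 5.7, then restore it. Keep stable cells whose current stands clear of subtraction error, shrinks and recovers. Threshold should move positive by roughly 40 mV per unit.

Back at 7.4, divide plateau drug current by baseline and compare with time-matched vehicle. Finally, apply the Hv1 blocker ClGBI at 200 µM, expecting about three quarters to disappear. Remember that slower opening can masquerade as block here, so check with steps in any cell that survives them.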